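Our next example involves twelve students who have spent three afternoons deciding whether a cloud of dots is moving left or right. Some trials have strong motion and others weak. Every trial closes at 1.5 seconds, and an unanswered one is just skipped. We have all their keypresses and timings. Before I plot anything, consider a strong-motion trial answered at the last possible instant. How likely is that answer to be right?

Bet on roughly a coin toss. Merely chopping off slow trials would leave accuracy levelling out above chance. But a well-learned limit, even a harmless one, can make people commit on ever thinner evidence. Almost every trial then gets answered, and accuracy sinks gradually towards 50% for strong and weak motion alike.

The literature is divided, so check for yourselves. Fit each student's accuracy against response time with a two-segment logistic curve, read it at 1.5 seconds, and count skipped trials. Look for a steep drop, a near-chance finish and scarce skips together.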